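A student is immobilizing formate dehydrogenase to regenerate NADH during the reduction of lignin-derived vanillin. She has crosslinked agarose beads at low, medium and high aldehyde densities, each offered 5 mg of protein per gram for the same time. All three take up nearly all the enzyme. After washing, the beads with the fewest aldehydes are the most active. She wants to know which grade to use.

Most people would choose the sparsest grade that holds the enzyme, and here they would be right. The reason follows from how activity is lost.

Write activity per gram as A = P × S × c × h. Here P is bound protein per gram, S is free specific activity, c is the fraction surviving covalent attachment, and h is the fraction surviving contact with the backbone. This simple model neglects diffusion.

Adding aldehydes tends to lower c, because multiple bonds can distort the protein. On a hydrophobic carrier such as lignin, removing aldehydes probably lowers h enough to outweigh any gain, which would call for dense functionalization or a hydrophilic coating.

Her beads, however, are agarose, which is hydrophilic and adsorbs very little protein. Thus h is close to 1 for every grade. Since P and S are also equal across grades, A follows c, in agreement with her ranking.

She should use the low-density beads, report recovered activity as A / (P × S), and confirm as usual that activity lasts through repeated reactions.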